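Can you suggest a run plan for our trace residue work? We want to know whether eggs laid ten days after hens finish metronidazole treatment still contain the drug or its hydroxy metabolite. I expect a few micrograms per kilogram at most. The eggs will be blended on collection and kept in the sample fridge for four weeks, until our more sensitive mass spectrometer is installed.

Those four weeks in the fridge matter more than the new instrument. Over that time, blended egg typically sheds more than half of the parent drug and roughly three quarters of the metabolite, so traces like yours can become undetectable. Extra sensitivity only measures the leftovers. After such storage, a negative would leave your question open and a positive would give just a minimum. Freeze the blends at −20 °C on collection day, which preserves both for a month, and run them within that month, on your present instrument if installation slips.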